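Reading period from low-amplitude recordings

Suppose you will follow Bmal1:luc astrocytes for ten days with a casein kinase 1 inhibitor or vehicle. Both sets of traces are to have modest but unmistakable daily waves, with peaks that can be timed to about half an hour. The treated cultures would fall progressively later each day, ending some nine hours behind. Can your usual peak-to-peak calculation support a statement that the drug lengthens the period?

What to consider: Small waves can mislead when only about three cycles are available. In MCF7 Bmal1:luc cells exposed to 50 μM nobiletin, for example, the period appears shorter or longer according to the marker chosen. Brief, weak recordings therefore need a rhythmicity test and a comparison of several estimators before a direction is claimed.

What applies here: Both groups keep cycling, and the gap between them grows day after day for ten days. Nine hours of accumulated delay dwarfs a half-hour timing error. A one-time phase shift would leave a constant gap, whereas a steadily widening one reflects a difference in period. The modest amplitude does not put that direction in question.

What to do: De-trend and smooth as you normally would, using identical settings for both groups. For each culture, divide the time from the first usable peak to the last by the number of cycles between them. Compare the groups with cultures as the replicates, and report the lengthening with its confidence interval.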